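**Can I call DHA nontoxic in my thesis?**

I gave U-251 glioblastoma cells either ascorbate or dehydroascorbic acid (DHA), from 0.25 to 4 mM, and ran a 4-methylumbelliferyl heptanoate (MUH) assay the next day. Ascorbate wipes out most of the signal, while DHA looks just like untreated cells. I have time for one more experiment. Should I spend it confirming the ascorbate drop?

**Best answer:** Spend it on DHA. MUH reads esterase activity, and in glioblastoma cells that can look normal even when DHA has cut cell protein by up to roughly half. Detecting ascorbate's effect doesn't validate the other curve.

Set up 24- and 48-hour plates, read MUH, then immediately fix those same wells and stain with sulforhodamine B. Count sister wells too, and compare everything as percent of untreated. If staining and counts drop, trust them. Until then, write that MUH detected no change but may miss DHA's effect.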